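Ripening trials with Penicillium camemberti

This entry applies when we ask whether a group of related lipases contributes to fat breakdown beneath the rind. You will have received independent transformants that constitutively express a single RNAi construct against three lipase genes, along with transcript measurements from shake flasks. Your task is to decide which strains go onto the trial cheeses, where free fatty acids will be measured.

Choose strains by measuring all three transcripts in rind growing on cheese.

1. Inoculate triplicate miniature cheeses with each candidate, the parent and a vector-only strain, because even constitutive silencing can vary with growth conditions.
2. Sample young and mature rind, since some genes switch on late.
3. Quantify each lipase against stable mold-specific references, then against parental rind of equal age. A transcript suppressed in flasks may now surpass the parent's.
4. Advance strains with every target reduced, since one escaping lipase could mask the effect.

Evidence outside plant pathogens is thin, so compare your rind and flask values.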